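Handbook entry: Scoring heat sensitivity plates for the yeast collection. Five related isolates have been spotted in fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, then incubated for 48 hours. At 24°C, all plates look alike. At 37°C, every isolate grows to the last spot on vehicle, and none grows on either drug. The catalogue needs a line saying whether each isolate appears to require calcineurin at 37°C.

A hasty score would understate dependence if an isolate kept growing on the drugs. Despite using different binding proteins, both can fall short in one strain, so deletion would probably hurt more, and leftover mutant growth on agar might vanish in broth.

1. Look for weak responders, because the problem arises in them. Here there are none.
2. Check the 24°C plates, because general toxicity can mimic dependence. Growth is normal.
3. Record all five as calcineurin dependent at 37°C by inhibitor testing, because drugs can approximate deletion well in sensitive strains.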